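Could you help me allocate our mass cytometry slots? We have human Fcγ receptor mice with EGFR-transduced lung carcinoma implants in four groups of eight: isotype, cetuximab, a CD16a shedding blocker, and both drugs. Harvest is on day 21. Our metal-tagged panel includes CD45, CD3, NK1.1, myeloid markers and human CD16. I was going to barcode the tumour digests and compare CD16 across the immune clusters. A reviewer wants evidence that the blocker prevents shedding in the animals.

Comparing CD16 across tumour clusters is the customary plan, but it can make a working blocker look inactive. Infiltrating NK cells and macrophages can have less CD16a with the combination even while it restrains tumour growth. The likely, though unproven, reason is that receptor engagement and local cytokines alter synthesis and internalisation. Metal tags report the same surface pool as fluorochromes, so your instrument cannot separate those processes from cleavage.

Give your first slots to blood NK cells, and proceed like this.

1. Before harvest, stain unstimulated cells with and without saturating blocker to check that your CD16 clone does not compete with it. Cells bearing non-cleavable CD16a help reveal small staining effects unrelated to shedding.
2. Take anticoagulated blood from all four groups on day 21. Lyse red cells and stain promptly in the cold, before fixation. Spread the groups evenly across barcoded batches.
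3. Remove beads, doublets and dead cells, then select CD45⁺CD3⁻NK1.1⁺ events without myeloid markers. If you cluster, omit CD16 from the clustering channels, or NK cells that have lost it may be assigned elsewhere.
4. Set positivity with a control lacking only the CD16 antibody. Plot 100 × CD16a⁺ NK cells / all NK cells, with one point per mouse.
5. Establish that cetuximab lowers this value relative to isotype. Without that loss, there is nothing to rescue, which is also why monocytes may be uninformative.
6. Test whether the combination exceeds cetuximab alone. This is the comparison for your reviewer, while the blocker-only group shows any baseline effect.

The blood and tumour contrast has a narrow evidence base, and other partner antibodies can behave differently, so pilot a few blood samples if you can. Should the result be ambiguous, check that the blocker preserves surface CD16a and reduces soluble CD16a after PMA stimulation. Spare slots can then describe the tumour infiltrate.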